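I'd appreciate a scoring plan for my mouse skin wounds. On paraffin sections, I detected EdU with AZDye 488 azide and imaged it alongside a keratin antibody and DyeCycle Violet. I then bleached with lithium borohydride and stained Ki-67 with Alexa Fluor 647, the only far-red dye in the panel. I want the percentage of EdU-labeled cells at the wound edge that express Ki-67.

Clicked AZDye 488 survives borohydride, which creates false double positives when a later marker is read in the same green channel. Your Ki-67 is far-red, so that carryover does not affect it, and you can score the images as usual.

Align the rounds on the DNA stain, outline the wound edge, and segment the nuclei. Call EdU from green and Ki-67 from far-red, using your normal negative controls to set thresholds. For each mouse, divide the double-positive count by the EdU-positive count and multiply by 100.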